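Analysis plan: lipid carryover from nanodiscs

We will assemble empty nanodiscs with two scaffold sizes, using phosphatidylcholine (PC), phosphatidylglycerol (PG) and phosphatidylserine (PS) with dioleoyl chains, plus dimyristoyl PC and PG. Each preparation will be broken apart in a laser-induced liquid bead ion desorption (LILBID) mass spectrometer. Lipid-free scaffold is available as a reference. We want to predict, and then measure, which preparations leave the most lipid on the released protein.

Predictions will be grouped by acyl chain first. Ranking by salt bridges or hydrogen bonds would put PG and PS ahead, but these headgroups bring no extra retention. The scaffold mainly touches tails, which is a plausible but untested explanation.

We expect the three dioleoyl lipids to tie. Dimyristoyl chains should roughly halve PG retention while leaving PC high, and the smaller scaffold should carry a few fewer dimyristoyl lipids.

1. Confirm homogeneity by size exclusion, since poor assembly can mimic weak binding.
2. Record negative-ion spectra in 50 mM ammonium acetate near pH 7. Increase laser energy until monomers show resolved adducts, then keep it constant.
3. Using full widths at half maximum on a mass scale, calculate N = (lipid-bearing monomer width − bare scaffold width) / lipid mass. This describes spread, so report the mean separately as centroid shift / lipid mass.
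4. Compare N with the resolved adducts.

These expectations rest on one instrument, without error estimates. Gaps of one or two lipids will count as ties unless our replicates separate them.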